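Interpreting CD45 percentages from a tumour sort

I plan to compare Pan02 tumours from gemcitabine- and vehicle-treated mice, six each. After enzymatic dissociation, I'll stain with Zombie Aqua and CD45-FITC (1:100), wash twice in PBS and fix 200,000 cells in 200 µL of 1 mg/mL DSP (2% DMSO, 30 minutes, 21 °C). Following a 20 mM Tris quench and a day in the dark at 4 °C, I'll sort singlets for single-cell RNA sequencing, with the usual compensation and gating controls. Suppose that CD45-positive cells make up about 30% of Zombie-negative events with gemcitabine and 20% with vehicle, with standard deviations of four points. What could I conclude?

Your staining order works in your favour. Zombie Aqua binds covalently and the excess is washed away before fixation, so any later permeabilisation by DSP or DMSO won't relabel cells as dead. The antibody is already bound when DSP modifies lysines, and Tris quenches the remaining ester. FITC dims in acid, but should hold up for a day in cold, dark buffer. CD45 is bright, and about a third of leukocytes would have to leave the gate in vehicle samples alone to create your difference, which is implausible.

DSP can precipitate in PBS, producing unstained particles that might dilute your denominator. Scatter and singlet gates should remove most, however, and both groups receive the same fixative. Dissociation can favour leukocyte recovery, but CD45 generally survives standard tumour digests, and a shared recovery bias wouldn't create the gap.

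You could conclude that gemcitabine raises the leukocyte share of recovered cells that were viable at staining by about ten percentage points, with a rough 95% confidence interval of five to fifteen. That could reflect more leukocytes, fewer tumour cells or both, so you would need counts per milligram or histology to claim increased infiltration.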